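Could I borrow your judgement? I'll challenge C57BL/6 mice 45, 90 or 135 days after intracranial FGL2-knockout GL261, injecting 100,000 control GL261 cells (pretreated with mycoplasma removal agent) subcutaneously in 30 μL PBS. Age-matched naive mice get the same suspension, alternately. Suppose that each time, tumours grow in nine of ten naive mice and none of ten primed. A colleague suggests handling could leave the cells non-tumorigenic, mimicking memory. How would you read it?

I'd read it as durable, systemic protection against GL261, consistent with immune memory lasting at least 135 days. Your naive mice already answer your colleague's objection.

For handling to explain the result, the cells would have to be largely unable to form tumours when injected. Yet the same suspension produces tumours in nine of ten naive mice on every occasion. Whatever culture, mycoplasma treatment or time in PBS did to those cells, they remained tumorigenic at that dose. Could the suspension have deteriorated during a session? That would matter if all the primed mice were injected last, but you alternate, so any decline falls equally on both groups.

Chance failure of engraftment doesn't get us there either. About one injection in ten fails in naive mice, so without protection you'd expect roughly one tumour-free primed mouse per cohort, and you have ten. Fisher's exact test gives a p value of about 0.0001 for a single time point, and you see the same split three times. Age matching also rules out older mice simply being poorer hosts.

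The challenge cells are FGL2-competent and placed under the skin, so the protection extends beyond the brain and doesn't require the target to lack FGL2. I'd report tumour incidence at each interval and conclude that priming with the knockout cells protects against control GL261, with no detectable waning between days 45 and 135.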